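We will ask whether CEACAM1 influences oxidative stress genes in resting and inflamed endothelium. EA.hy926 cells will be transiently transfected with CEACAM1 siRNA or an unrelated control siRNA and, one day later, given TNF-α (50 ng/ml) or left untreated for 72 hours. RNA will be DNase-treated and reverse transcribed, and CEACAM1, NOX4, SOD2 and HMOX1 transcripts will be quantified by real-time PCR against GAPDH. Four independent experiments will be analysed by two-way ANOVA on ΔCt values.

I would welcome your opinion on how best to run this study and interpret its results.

Transient siRNA protocols were largely worked out in readily transfected, dividing lines harvested after two or three days. They rely on good uptake and on the duplex not being diluted too far by division. EA.hy926 is a transfectable, dividing line, and your harvest at 96 hours is later but still within the usual window, particularly as growth slows towards confluence. TNF-α may induce CEACAM1, but siRNA acts catalytically and tends to remove a similar fraction of a more abundant transcript. Silencing would have to be mostly lost to hide a substantial effect, and partial recovery is more likely. Since you measure CEACAM1 in all four groups at harvest, you would see such a failure.

Normalizing to GAPDH assumes that it stays steady, which three days of strong TNF-α exposure could disturb. A shift shared by both siRNA groups cancels from the knockdown comparison, however, so only a knockdown-specific shift would mislead you. That is less likely, and a second reference such as RPLP0 would reveal it.

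Endothelial interpretation also assumes endothelial redox regulation, whereas this line is a fusion of umbilical vein cells with A549 carcinoma cells, which have constitutively active NRF2. Baseline HMOX1 and NOX4 may therefore differ from primary cells. The hybrid retains TNF-α responsiveness, so this mainly limits generalization.

I would run the study as planned, at matched confluence, checking viability and CEACAM1 protein at harvest. Expect SOD2 induction as confirmation that TNF-α worked. Treat experiment as a block in the ANOVA, use the siRNA comparisons to assess CEACAM1's influence in each condition, and use the interaction to ask whether inflammation changes that influence. Confirm hits with a second siRNA, ideally also in primary cells, and describe them as transcript changes, since oxidative stress itself needs a functional measurement.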